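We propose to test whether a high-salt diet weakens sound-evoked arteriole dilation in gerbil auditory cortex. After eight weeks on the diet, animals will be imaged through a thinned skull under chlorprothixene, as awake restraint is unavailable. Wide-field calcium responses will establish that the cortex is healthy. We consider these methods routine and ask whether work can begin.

Review: The proposal certifies one tissue and takes its endpoint from another. Such a certificate cannot reveal a drug effect confined to the second tissue. Should the sedative restrain gerbil arterioles, both diet groups would respond feebly despite active neurons, and salt could wrongly be declared harmless.

In mouse auditory cortex, chlorprothixene can suppress nearly all evoked dilation with little change in wide-field calcium. Findings differ between laboratories, and for gerbils this is only a suspicion, so I request a pilot first.

The mouse remedy is about 1% isoflurane without chlorprothixene, which gives a delayed but intact or enhanced response. Responses reportedly shrink above about 1.5%. Start from that regimen, verify that it anaesthetises gerbils adequately, and allow resting diameter to steady. Proceed with the same regimen in both groups only if normal-diet animals dilate well beyond their variation during silence.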